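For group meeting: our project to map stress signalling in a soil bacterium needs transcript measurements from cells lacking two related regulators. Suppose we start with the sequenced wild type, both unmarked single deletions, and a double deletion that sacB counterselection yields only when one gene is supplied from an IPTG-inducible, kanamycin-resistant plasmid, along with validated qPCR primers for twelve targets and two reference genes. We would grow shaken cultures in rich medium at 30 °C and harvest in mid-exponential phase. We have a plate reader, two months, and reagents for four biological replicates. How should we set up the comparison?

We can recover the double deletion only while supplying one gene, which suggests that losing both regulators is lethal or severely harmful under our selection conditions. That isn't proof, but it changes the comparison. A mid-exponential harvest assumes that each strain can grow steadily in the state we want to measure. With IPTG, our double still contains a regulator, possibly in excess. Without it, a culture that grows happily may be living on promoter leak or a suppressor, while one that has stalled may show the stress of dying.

Does the finished strain need the plasmid, or did we only need it to build the strain? Biased recombination or a modest disadvantage on sucrose could also have hidden a viable mutant. Trying to lose the plasmid tests this in about a week, and success would remove leak, burden and kanamycin from the comparison.

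We'll passage several cultures without kanamycin or IPTG, plate daily, and keep the earliest kanamycin-sensitive colonies. Wild type carrying the same plasmid will show how readily it is normally lost. Sequencing the double before and after curing, against our wild-type genome, will confirm that both genes are gone and reveal possible suppressors, including any acquired during construction.

If the cured clones are healthy and unsuppressed, we'll compare them with plasmid-free wild type and both singles in plain rich medium, recording growth and harvesting four biological replicates in mid-exponential phase. Viability isn't assured, so if no such clones emerge, we'll fall back on IPTG withdrawal and describe those cells as depleted.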